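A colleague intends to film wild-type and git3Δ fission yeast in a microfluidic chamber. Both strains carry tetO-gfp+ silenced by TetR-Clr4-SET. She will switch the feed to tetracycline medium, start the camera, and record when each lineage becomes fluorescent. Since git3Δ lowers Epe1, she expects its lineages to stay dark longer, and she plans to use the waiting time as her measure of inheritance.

The camera should start before the switch. Although git3Δ increases silencing outside the mating-type boundary, it weakens silencing of this reporter before tetracycline arrives. A lineage could therefore light up early because it began poorly silenced, with inheritance intact. Scaling each trace to its first frame would not make the starting chromatin equivalent.

She should image both untreated strains with identical exposure and cell-size criteria, then compare the single-cell GFP distributions. If git3Δ is reproducibly brighter, as expected, she should report the initial silencing defect and leave inheritance unresolved by these movies.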